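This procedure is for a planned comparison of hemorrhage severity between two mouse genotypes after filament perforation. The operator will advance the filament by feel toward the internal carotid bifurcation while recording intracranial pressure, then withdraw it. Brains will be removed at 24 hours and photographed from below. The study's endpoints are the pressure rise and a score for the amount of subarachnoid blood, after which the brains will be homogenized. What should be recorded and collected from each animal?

Use ordinary pressure monitoring and clot grading. A blindly advanced filament can pierce the proximal intracranial internal carotid before reaching the bifurcation, so studies that need the tear itself should keep the whole arterial segment. Here both endpoints measure the hemorrhage, and neither requires finding the hole.

1. Set the criteria for a successful hemorrhage and choose the clot scale before the first operation. Fixed rules prevent knowledge of the results from influencing which animals count.
2. Zero the pressure probe and record a stable baseline. Each animal's rise must be calculated from its own starting value.
3. Record continuously during advancement and withdrawal, and for the same period afterward in every mouse. Subtract baseline from peak pressure to obtain the rise. Use the trace as evidence of bleeding, because resistance alone does not confirm it.
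4. Log early deaths and early euthanasia by genotype. Omitting severely affected animals without reporting them could distort the comparison.
5. At 24 hours, euthanize the mice and remove the brains gently, using the same perfusion and rinsing routine throughout. Uneven handling can dislodge different amounts of clot.
6. Photograph the entire ventral surface promptly, with constant lighting and magnification. The score depends on the amount and spread of blood, so all scoring regions must be visible.
7. Have someone unaware of genotype score the coded photographs. Blinding limits bias in a visual judgment.
8. Check that each trace and photograph is saved and readable before homogenizing the brain. The photograph cannot be retaken afterward.

Compare the pressure rises and clot scores between genotypes, and report them as measures of hemorrhage severity. Proceed to homogenization without dissecting or sectioning the carotid.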